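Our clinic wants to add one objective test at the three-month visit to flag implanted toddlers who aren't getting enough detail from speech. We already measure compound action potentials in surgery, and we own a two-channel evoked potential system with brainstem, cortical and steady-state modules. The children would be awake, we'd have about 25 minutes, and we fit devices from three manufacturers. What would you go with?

I'd use your cortical module to record the acoustic change complex, the response to a change within an ongoing sound. It tests whether a speech contrast reaches the cortex, suits awake children, and works with all three manufacturers through a loudspeaker.

Present a one-second sound changing midway from /u/ to /i/, level matched at 65 dB SPL, with a second between sounds and the child's everyday program. Record Cz against the mastoid opposite the implant, filter at 1 to 30 Hz, and use the second channel for blinks. About 150 accepted sweeps takes six to eight minutes, so expect two ears or two contrasts after setup. A parent's lap and a silent cartoon help enormously.

Look for a repeatable, broad positivity roughly 100 to 300 ms after both onset and change, whereas implant artifact follows the sound immediately. An onset response without a change response is your flag. If both are absent, check the processor, audibility and recording noise. Toddler norms are limited, so a flag should prompt a retest and mapping review alongside the therapist's observations.

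If your module can't play custom sounds, or the child won't settle, record P1 to brief /m/, /g/ and /t/ tokens. That is better established, though it shows detection rather than discrimination.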